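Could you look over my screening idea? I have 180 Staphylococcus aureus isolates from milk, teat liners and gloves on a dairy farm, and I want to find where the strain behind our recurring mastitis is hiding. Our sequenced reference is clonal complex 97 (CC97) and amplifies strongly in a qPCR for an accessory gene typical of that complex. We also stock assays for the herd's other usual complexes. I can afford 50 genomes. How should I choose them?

Most people would run the CC97 assay and drop the negatives. But near-identical relatives of your reference may have lost that accessory gene, so exclude an isolate only when it clearly belongs elsewhere.

Using known positives and negatives at similar DNA concentrations, set each assay's cycle threshold cutoff just above the early true positives. Keep CC97 positives. Test negatives for the other complexes, commonest first, removing only clear positives. Confirm the species of everything unassigned, including late amplifiers, and sequence these alongside a spread of CC97 positives. Let genome-wide distance decide matches.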